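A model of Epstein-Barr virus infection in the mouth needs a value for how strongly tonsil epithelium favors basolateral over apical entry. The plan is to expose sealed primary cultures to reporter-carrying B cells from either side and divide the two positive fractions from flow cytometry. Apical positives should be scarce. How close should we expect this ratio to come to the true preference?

Apical exposure leaves I positives within the sheet and O on top. For equal cell totals and B basolateral positives, flow gives B/(I + O). The true ratio is B/(I + E), where E counts any cells infected in the sheet and then expelled, as occurs in airway cultures. With I tiny, either O or E can dominate, so the ratio could be far off in either direction. Count I and O separately in orthogonal confocal views of ZO-1-stained inserts, judge E from unexposed inserts, earlier times and apical washes, and give the model B/(I + E).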